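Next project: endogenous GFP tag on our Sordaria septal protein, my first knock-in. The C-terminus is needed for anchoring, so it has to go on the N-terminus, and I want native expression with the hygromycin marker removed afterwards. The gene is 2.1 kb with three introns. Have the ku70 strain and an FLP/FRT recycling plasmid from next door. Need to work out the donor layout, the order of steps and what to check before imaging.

I would put GFP at the native start codon and the marker beyond the terminator, so the FRT scar stays out of the promoter, UTRs and introns. First check for a predicted signal peptide, because GFP would have to follow its cleavage site.

1. Build the donor in this order: 1 to 1.5 kb of upstream sequence ending at the start codon, GFP without a stop, a flexible linker of about ten glycines and serines, the full genomic gene with its introns and stop, about 500 bp of terminator, the FRT-flanked hygromycin cassette, and a 1 to 1.5 kb downstream arm. Avoid interrupting the neighbouring gene.
2. Sequence the donor and your neighbours' plasmid. The FRT sites must face the same way, and you need to know whether FLP is inducible within the cassette or supplied separately.
3. Transform ku70 protoplasts with 5 to 10 µg of linear donor and select on about 100 µg/ml hygromycin.
4. Screen 20 or more transformants for GFP and both outer junctions. Crossovers within the gene can bring in the marker without the tag, so resistance alone proves little. If that dominates, cut near the start codon with Cas9, using a guide the donor escapes, or move the marker upstream of the promoter.
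5. Isolate single ascospores, because primary transformants are usually heterokaryotic. Crossing to a spore colour mutant also lets you remove the ku70 deletion.
6. Induce or introduce FLP, purify again, and confirm hygromycin sensitivity and excision by PCR.

Before imaging, sequence the locus, confirm that the untagged allele is absent, and check for full-length fusion by anti-GFP western. Compare growth, septation and fruiting with wild type in two or three independent strains.

Native signal may be faint, so use young hyphae on minimal medium and an untagged control at identical settings, since septa can autofluoresce. A quick look at the primary transformants can reveal a bad fusion before you spend weeks purifying it.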